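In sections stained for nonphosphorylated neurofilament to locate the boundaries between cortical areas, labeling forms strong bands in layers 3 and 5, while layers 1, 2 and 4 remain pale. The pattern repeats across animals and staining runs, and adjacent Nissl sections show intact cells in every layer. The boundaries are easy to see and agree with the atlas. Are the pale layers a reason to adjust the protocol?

No. Strong bands in layers 3 and 5 with pale layers 1, 2 and 4 are the expected pattern for nonphosphorylated neurofilament, and I would leave the protocol as it is.

Antibodies such as SMI-32 mainly label the cell bodies and dendrites of medium and large pyramidal neurons, which are concentrated in layers 3 and 5, with a variable contribution from layer 6. Layer 1 has few neurons, and most of the small cells in layers 2 and 4 contain little of the protein. Your Nissl sections show that those cells are present, and the consistency across animals and agreement with the atlas show that the stain is working. More antibody or longer development would mostly raise the background and reduce the contrast you need.

For the mapping, keep section thickness, antibody dilution, development time and imaging settings constant. Place borders at low magnification, using a 2x to 4x objective, then confirm them at 10x from the size and density of labeled cells, the relative strength of the two bands and the extent of the apical dendrites. Mark gradual changes as transition zones, and take extra care where the cortex curves or is cut obliquely, since band thickness can change there within a single area.

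It helps to align each section with its Nissl neighbor using blood vessels, then take the layer boundaries from the Nissl, because pale upper layer 3 can blend into layer 2 in the neurofilament stain.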